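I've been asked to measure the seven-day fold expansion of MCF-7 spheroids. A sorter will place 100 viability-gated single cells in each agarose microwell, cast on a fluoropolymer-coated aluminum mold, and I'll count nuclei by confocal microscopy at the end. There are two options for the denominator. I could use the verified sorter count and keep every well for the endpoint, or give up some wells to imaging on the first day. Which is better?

The obvious objection to a seeding count is that it includes dead cells, but the viability gate deals with that.

I'm less sure about counting at the entrance of a molded funnel when I need the number at its base. A weak material may rip slightly as its mold comes away. Particles then come to rest in the damage, even if they have no affinity for the surface.

My funnel is the gel wall, and the sorter knows nothing about what happens there. If 60 cells gather and grow to 600, the expansion is tenfold, yet I'd report sixfold. The line would look more sluggish than it is, and a round, compact spheroid would not tell me otherwise.

Demolded agarose can detain around 10–50% of seeded cells, and a coating on the mold makes little difference. Only about a third of those come down within three days, so I can't assume that they soon catch up. These are rough, early estimates, useless as a correction factor. Until I inspect the walls, all I know is that each spheroid begins with at most 100 cells.

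I'll take the second option. Several wells from every casting batch will get fluorescent cells, and at four hours I'll image their full depth. Delivered cells minus cells outside the aggregate will be my denominator, checked against nuclei in a few early aggregates. If essentially none are outside, the sorter count can stand. Either way, I'll report seeded and measured numbers separately, with the standard deviation, the number of wells and the imaging time.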